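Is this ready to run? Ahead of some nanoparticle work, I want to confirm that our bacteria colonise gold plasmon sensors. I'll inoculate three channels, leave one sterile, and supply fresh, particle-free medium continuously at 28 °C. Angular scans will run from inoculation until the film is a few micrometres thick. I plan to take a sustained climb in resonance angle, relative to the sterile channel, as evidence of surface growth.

Best answer: People often worry that spent medium will shift the refractive index, but your continuous feed keeps replacing it.

You are reading a living layer through a single net signal, which can deceive when one process adds material and another removes it. That happens after nanoparticles are added to an established biofilm: the angle can drop for around eight hours despite penetration, probably through loosening, so minimum reflectivity is more informative early on.

Your run, however, covers only growth, with no particle arrival to be masked. Cells and matrix are replacing medium beside the gold, and under those conditions the angle is expected to climb and then level off. Go ahead and track it as planned.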